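"The receptors must already be saturated," you might say, when breast cancer cells barely respond to estradiol. But replace their medium daily and the response grows. Their own secretions were probably masking it.

Likewise, you might expect ever slower reagent flow to deposit ever thicker organic films on graphite. Eventually they get thinner, probably because the byproduct iodine accumulates and destroys the film-forming radicals. In both cases, liquid left in place stops being the liquid you supplied.

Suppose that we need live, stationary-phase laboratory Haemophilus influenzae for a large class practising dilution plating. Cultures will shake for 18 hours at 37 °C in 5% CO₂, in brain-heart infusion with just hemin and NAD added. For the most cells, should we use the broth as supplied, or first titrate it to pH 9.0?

Here is another producer sitting in its own output. Acid takes the place of the secretions and the iodine, and probably leaves the unadjusted culture with fewer survivors to share out. We won't be exchanging liquid overnight, but we can provide base in advance.

Take the second option. This species is known to grow well from pH 9.0, and gives about quadruple the 18-hour viable count of a pH 7.5 start. Add 1 M NaOH after autoclaving, filter, and supplement just before inoculating. Strains may differ, so before term begins, try 7.5, 8.5 and 9.0 and let colony counts at harvest decide.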